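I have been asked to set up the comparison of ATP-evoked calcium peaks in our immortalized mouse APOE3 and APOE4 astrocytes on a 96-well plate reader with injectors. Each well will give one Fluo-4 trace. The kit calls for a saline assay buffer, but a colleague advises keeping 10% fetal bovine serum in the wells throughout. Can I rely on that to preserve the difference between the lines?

Yes, I can. DMEM with 10% FBS preserves the difference in this pair, with APOE4 peaks about 2.5 times the height of APOE3 peaks. I am using the same cells and the same agonist, and reading them from a plate does not alter their response to the bath.

The kit buffer is what would ruin the assay. The lipoprotein fraction of serum keeps APOE3 peaks down, and they rise to meet the APOE4 peaks within 2-5 minutes of losing it. A plate would sit in buffer longer than that before most wells were read. I cannot wait the effect out in a defined medium either, because it persists overnight in serum-free B27. Lipoprotein-deficient serum also loses the difference, so I need the complete serum.

Here is what I will do.

1. I will seed both lines at matched density, interleaved across the plate, and leave some wells without cells for background readings.
2. I will make one batch of DMEM with 10% FBS, taking the conventional choice of phenol-red-free medium held at pH 7.4.
3. After loading the dye, I will wash two or three times with that batch and leave the cells in it for 20-30 minutes of de-esterification.
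4. I will dilute the ATP in the same batch and prime the injector with it, so the addition does not dilute the serum. Injecting 25 µL of 500 µM ATP into 100 µL gives 100 µM.
5. I will read a baseline, inject, and calculate the background-corrected peak rise above rest for each well.
6. I will switch separate wells to saline 2-5 minutes before their reads. Some will then get five minutes back in complete serum, which lowers APOE3 peaks again and gives me a reversal control.

The saline wells will go on the plate map as lipid withdrawal, and my genotype comparison will come from the wells that stay in 10% FBS.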